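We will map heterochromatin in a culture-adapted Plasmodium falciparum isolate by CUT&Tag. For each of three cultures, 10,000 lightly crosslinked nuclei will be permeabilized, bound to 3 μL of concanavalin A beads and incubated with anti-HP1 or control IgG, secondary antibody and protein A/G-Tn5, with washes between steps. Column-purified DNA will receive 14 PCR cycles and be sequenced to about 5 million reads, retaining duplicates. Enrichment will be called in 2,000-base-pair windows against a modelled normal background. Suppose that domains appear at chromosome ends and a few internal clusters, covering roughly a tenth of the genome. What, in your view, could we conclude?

From the nucleus's perspective, active life ends at crosslinking and permeabilization. Nucleotides and soluble factors wash away, so the hours of incubation offer no opportunity to build new heterochromatin. HP1 exchanges rapidly in living cells and some could escape, but crosslinking helps hold it on H3K9me3-marked nucleosomes. Partial loss would weaken the signal without plausibly moving it into coherent new domains.

Nuclei are also lost during washes, and 10,000 small genomes provide little DNA, roughly 0.25 ng if each is haploid. Retained duplicates could therefore turn a few fragments into an apparently enriched window. However, a tenth of the 23 Mb genome spans about 1,150 windows, and random amplification would scatter isolated spikes. It would not arrange them in long runs at chromosome ends. The preference of Tn5 and PCR for relatively GC-rich DNA could inflate those regions somewhat, but an antibody-independent pattern should also appear with IgG.

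Provided the domains recur across the cultures and exceed IgG, they can be read as this isolate's HP1 heterochromatin at harvest. Their position and extent fit the expected subtelomeric regions and internal var clusters. The map is a population average, with boundaries resolved to roughly one or a few windows, and isolated single-window calls deserve less confidence.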